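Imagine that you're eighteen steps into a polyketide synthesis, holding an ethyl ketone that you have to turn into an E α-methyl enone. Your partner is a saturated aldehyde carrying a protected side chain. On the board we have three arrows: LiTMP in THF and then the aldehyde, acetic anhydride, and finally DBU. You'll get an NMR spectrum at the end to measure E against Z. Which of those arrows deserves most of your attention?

Many of you will pick the third, because that's where the double bond forms. You'll reason that a night with excess base takes everything to E. But watch the first arrow. Let this sort of enolate climb above −30 °C while it forms, and about a quarter of your eventual enone is Z. Let it reach only −50 °C, and E selectivity is excellent. There aren't many examples, so hold that fraction loosely. I can't draw you the reason, because it isn't known.

Here is what you do at the bench. Put a thermocouple in the solution. Cool the ketone in THF to −78 °C and drip in two equivalents of LiTMP. Give it thirty minutes there and twenty at −50 °C. Go back to −78 °C, drip in one and a half equivalents of aldehyde, and wait two hours. Quench with aqueous bicarbonate, run a column, and combine the diastereomers.

Next come four equivalents of acetic anhydride and five of DMAP, in THF at zero degrees for half an hour. Quench with pH 7 buffer and purify. Then use thirty-five equivalents of DBU in THF, overnight at room temperature, and again buffer and purify. On a small scale, expect around sixty percent overall.

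Could you rescue an overshoot by chilling it again, or by adding more DBU? Neither has been shown to work, so don't stake eighteen steps on it.

And since your ketone is new, rehearse with two small portions. Treat them identically, except that one enolate goes above −30 °C. Take both to the alkene and look at the crude spectra. If both are clean E, temperature hardly matters in that range. If both show a similar mixture, investigate your substrate and your elimination, and allow that −50 °C may already be too high. If the warmer one shows more Z, you keep every batch cold from the start.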